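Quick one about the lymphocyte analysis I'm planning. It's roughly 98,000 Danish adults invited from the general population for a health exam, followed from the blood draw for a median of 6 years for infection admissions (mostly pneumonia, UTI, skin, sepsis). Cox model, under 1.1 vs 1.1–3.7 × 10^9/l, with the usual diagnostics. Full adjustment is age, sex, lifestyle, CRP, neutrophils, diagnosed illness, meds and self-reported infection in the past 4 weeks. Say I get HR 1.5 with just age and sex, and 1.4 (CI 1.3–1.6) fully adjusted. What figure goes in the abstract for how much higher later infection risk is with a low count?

I start with what a Cox model was built for: people followed from a clear starting point, with exposure measured before the event and hazards that stay roughly proportional. A general population cohort with a dated blood draw fits that well, and the diagnostics cover proportionality. What I still need is for the count to precede the illness and to say something lasting about the person.

Could an undiagnosed infection have lowered the count and then caused the admission? In hospital patients I would worry a lot, but these people were well enough to attend an invited exam, and the model includes CRP, neutrophils and recent infection. Pneumonia, urinary infection, skin infection and sepsis mostly develop over days to weeks. To produce a hazard ratio of 1.4, infections already present would have to account for roughly three in ten admissions in the low-count group over six years. That is implausible, and it would show up as a sharp early spike in the hazard ratio. Slower hidden disease could contribute, though the small drop from 1.5 to 1.4 after extensive adjustment gives me little reason to think it explains the association.

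I also wonder whether one count can represent six years. Lymphocytes fluctuate, so some people below 1.1 will usually be above it. That probably makes the estimate conservative for persistent lymphopenia, but the question concerns a low count at examination, which is exactly what was measured. No correction is needed for that claim.

So I would put the fully adjusted 1.4 in the abstract, or about 40% higher: "A lymphocyte count below 1.1 × 10^9/l, compared with 1.1–3.7, was associated with a 40% higher hazard of hospital admission for infection over a median of six years (adjusted hazard ratio 1.4, 95% CI 1.3–1.6)."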